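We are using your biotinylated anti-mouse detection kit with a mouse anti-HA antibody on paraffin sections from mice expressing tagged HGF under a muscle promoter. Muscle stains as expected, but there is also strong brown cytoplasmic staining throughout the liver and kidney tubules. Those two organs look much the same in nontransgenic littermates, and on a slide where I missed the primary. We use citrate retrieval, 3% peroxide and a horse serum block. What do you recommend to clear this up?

This is almost certainly endogenous biotin, which is abundant in liver and kidney tubules and unmasked by heat retrieval. Your littermate and no-primary slides show that neither the transgene nor the anti-HA is responsible.

The cleanest fix is a biotin-free HRP polymer system designed for mouse-on-mouse staining. Keep your citrate retrieval and retitrate the primary. To continue with your present kit, add an avidin/biotin block after the serum and before the primary: 15 minutes of avidin, a rinse, 15 minutes of biotin and another rinse. Blocking can be incomplete in these organs.

To confirm, run three retrieved, peroxide-treated liver sections without primary, giving one DAB alone, one the avidin or streptavidin HRP reagent plus DAB, and one the full detection sequence. Staining that first appears on the second slide is biotin. Extra staining on the third is endogenous mouse IgG, usually in vessels and interstitium, which needs a mouse IgG block. Colour with DAB alone is residual peroxidase, the least likely cause, and calls for fresh peroxide for 10 to 15 minutes.

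If background persists, rabbit monoclonal anti-HA with an anti-rabbit polymer avoids both biotin and mouse IgG. Keep the littermates in each run, because liver and kidney take up circulating HGF, so faint staining remaining only in transgenics could be real.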